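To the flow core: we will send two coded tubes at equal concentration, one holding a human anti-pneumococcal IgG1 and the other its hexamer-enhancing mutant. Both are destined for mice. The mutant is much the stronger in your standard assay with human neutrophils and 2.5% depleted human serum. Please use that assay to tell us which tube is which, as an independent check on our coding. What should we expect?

Reply: Your antibodies will be tested with one species' components and used in another, and the size of a difference often fails to survive such a move. A wild-type anti-capsular IgG1 that barely registers in human serum can still protect mice, probably because it cooperates better with mouse complement. Our assay may well exaggerate the gap your animals will show.

That would matter if you were taking an effect size from us. You want only the tubes' identities, and those are the same whatever the antibodies later do in mice. We will run the standard twofold titration from 8 µg/mL. Expect two well-separated curves, and the tube that drives uptake at the lower concentration is the mutant.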